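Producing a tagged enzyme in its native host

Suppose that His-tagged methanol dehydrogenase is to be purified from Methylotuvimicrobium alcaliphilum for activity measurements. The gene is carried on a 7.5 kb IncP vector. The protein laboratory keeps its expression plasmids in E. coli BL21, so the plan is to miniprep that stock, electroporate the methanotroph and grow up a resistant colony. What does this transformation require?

Begin by moving the plasmid into TOP10F. BL21 naturally lacks Dcm, which makes it a doubtful source: a plasmid that transforms M. alcaliphilum when isolated from Dam⁺ Dcm⁺ TOP10F produces no colonies when isolated from the Dcm⁻ strain C2523. A fully Dam⁻ Dcm⁻ host fails too. Even good preparations give only tens of colonies per microgram, leaving little margin. Wash the recipient in autoclaved Milli-Q water, deliver 1 µg at 1.8 kV across a 1 mm cuvette, and recover for 12 hours. For this purification, build the production strain with TOP10F DNA.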